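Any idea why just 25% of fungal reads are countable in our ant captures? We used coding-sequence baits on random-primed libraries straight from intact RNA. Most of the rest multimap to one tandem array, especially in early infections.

That array is almost certainly fungal rDNA. Random priming copies rRNA along with everything else, and enough can survive capture to outnumber coding reads. Early infections probably suffer most because there is so little fungal mRNA relative to background, and ant rRNA may also be mapping to the conserved regions.

Carryover varies between labs, so BLAST the repeat to confirm, then remap with both species' rDNA included. Search your baits against it too, and drop any matches, since spurious coding annotations can actively pull down rRNA. That alone may not cure it.

Next time, poly(A) select before library prep, ideally from 0.5 to 1 µg of RNA, which removes both species' rRNA. It may roughly double your countable share, but pilot an early infection before setting depth. For scarce samples, try a low-input oligo(dT) kit. Your existing data remain usable if coding counts are adequate once rDNA is excluded, and libraries with low duplication can simply be sequenced deeper.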